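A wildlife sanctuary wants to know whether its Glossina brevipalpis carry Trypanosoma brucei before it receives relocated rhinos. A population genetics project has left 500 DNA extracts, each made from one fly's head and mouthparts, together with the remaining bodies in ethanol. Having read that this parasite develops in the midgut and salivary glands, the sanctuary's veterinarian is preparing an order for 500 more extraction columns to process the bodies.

The existing extracts contain no abdomen, which makes them the better starting material for this survey.

**Why would the bodies mislead?**

They hold the remains of blood meals. PCR reportedly finds ingested trypanosome DNA in the abdomen for as long as eight days, spanning two or three feeds, whereas the head clears within 24 hours. Bodies would therefore count many flies that had only bitten an infected animal.

**Can heads really reveal T. brucei?**

Yes, they contain foregut and salivary ducts. Several percent may test positive, although dissected glands are typically infected in fewer than one fly in a hundred. Run ITS1 PCR on the stored DNA, sequence representative positives and verify negatives with a tsetse PCR. The same tubes also serve for T. vivax, T. congolense and, with a haemolysin assay, Sodalis.

**What can the veterinarian conclude?**

Head positivity approximates infection, but includes some very recent meals and omits infections confined to the midgut. The timings rest on limited evidence, and testing a few dozen matching abdomens would show how much tissue choice matters locally. Establishing maturity requires dissecting fresh flies.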